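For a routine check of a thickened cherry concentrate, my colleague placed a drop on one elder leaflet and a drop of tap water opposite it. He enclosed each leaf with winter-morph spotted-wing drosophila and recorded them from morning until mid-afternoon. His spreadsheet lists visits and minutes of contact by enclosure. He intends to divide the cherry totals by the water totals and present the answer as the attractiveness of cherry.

The weak point is the denominator. Small water drops can be gone in an hour or so, and may draw little interest even while wet. A bead of agar with no food value can collect many more visits and much more contact, occasionally on a par with bait. His ratio could be large even if cherry contributes nothing.

He should repeat the assay with concentrate directly opposite agar, alongside enclosures offering agar opposite water. The latter reveal how much activity the blank generates by itself. Its size is uncertain and has been little studied, so no standard correction can rescue the spreadsheet.

The beads should contain only agar dissolved in hot water, cooled enough to spare the leaf and dispensed at the concentrate's volume. He can begin with 1–2% and confirm on spare leaves that they last until mid-afternoon. Sides need randomising, and drinking water belongs elsewhere in the enclosure.

For each pairing, he should compare visits within enclosures, treat contact time separately, and give ratios with confidence intervals. His claim needs an advantage for cherry over agar.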